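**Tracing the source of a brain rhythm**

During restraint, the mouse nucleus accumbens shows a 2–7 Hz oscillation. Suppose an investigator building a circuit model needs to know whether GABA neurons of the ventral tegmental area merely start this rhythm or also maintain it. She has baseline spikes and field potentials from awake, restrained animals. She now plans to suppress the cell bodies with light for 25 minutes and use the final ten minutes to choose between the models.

A returning rhythm argues against maintenance only if the neurons are still suppressed. Choose eNpHR3.0 at about 10 mW, since it can work for half an hour here. Inhibition by eArch3.0 may fade inside a minute, making essential cells look dispensable. Neither photocurrent size nor brief responses establish durability.

Evidence is slim and laboratories report differing outcomes, so verify before modeling. Plot 100 × light-on firing / light-off firing, both during restraint, over seconds for the first minute and minutes thereafter. Interpret the final window only if suppression remains about as deep as at onset.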